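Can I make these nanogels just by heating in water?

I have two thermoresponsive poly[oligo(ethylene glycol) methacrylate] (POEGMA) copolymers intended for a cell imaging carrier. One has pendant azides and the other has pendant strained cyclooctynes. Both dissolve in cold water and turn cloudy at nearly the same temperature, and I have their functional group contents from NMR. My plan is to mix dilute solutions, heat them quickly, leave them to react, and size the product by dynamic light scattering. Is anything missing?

Best answer: Your plan is sound, so go ahead in water.

Aqueous heating can fail when crosslinking depends on small dissolved reagents, as with acrylate-bearing POEGMA, a dithiol and an amine. The collapsing chains probably leave those molecules outside, giving particles that look fine while hot but dissolve on cooling. That system calls for dissolving everything together in tetrahydrofuran and dripping it into hot water.

Both of your reactive groups are attached to polymers, however, and they react without a catalyst. Since the chains collapse at nearly the same temperature, heating concentrates the partners together. No necessary reagent is left behind.

1. Calculate amounts for one azide per cyclooctyne. The mass of cyclooctyne polymer equals the mass of azide polymer multiplied by its moles of azide per gram, divided by the moles of cyclooctyne per gram of its partner.
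2. Dissolve each separately in cold deionized water. About 0.5 mg/mL is a reasonable starting point. Leave out salt, which encourages larger aggregates.
3. Mix the cold solutions and continue promptly, because the groups can begin reacting as soon as they meet.
4. Heat the mixture rapidly to well above both cloud points.
5. Hold it there to crosslink. The time needed depends on your cyclooctyne and its loading, so withdraw samples at intervals on the first run.
6. Measure size and scattering intensity while hot, below the cloud points, and after reheating.

Crosslinked particles will swell in the cold and shrink again when warmed. If scattering instead drops to near background, recheck the group contents and extend the hold. Once the particles survive cooling, you can transfer them to your imaging buffer and check their size there. Cryogenic electron microscopy, if available, will show whether you have single particles or clusters.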